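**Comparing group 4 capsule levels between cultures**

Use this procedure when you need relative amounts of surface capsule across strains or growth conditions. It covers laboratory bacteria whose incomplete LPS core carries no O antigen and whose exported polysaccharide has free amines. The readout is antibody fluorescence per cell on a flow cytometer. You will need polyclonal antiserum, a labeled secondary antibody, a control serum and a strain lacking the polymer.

The essential rule is to fix before washing or staining. Avoiding aldehyde to preserve epitopes can backfire, because unfixed cells may give feeble, scattered readings. The likely explanation is that handling strips their capsule, whereas formaldehyde links its amines to adjacent chains and surface proteins. Polyclonal serum can still recognize the fixed material.

1. Grow cultures from OD600 0.05 to 0.5, approximately 2.5 × 10^8 cells/mL, so that growth phases match.
2. Sediment once at gentle speed, without preliminary washing, since the capsule is still vulnerable.
3. Take up cells at 2 × 10^7 per mL in PBS with 0.5% formalin, a 1:200 dilution of 37% formaldehyde stock. Tris, glycine and BSA compete for fixative and must be absent.
4. Agitate at room temperature overnight to allow cross-linking.
5. Remove fixative by washing, to protect the antibodies, and incubate in antiserum at 4°C for one hour. Titrate between about 1:500 and 1:10,000 to best distinguish producers from nonproducers.
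6. Rinse in PBS with 1% BSA to reduce background, then label with secondary on ice for one hour.
7. Wash, treat with 4% formalin in PBS on ice for 20 minutes, and run the samples. This stabilizes the staining but cannot bring back shed capsule.
8. Record mean fluorescence minus the secondary-only mean, which accounts for background.
9. On first use, process several independent cultures both live and fixed, including control serum and the polymer-free strain each way. Retain fixation if specific staining is stronger and more reproducible and the controls are negative. A weaker signal suggests epitope damage and calls for shorter fixation.

That check matters because experience extends to only one polymer, and the best fixation time is unknown. Monoclonal epitopes may be more fragile, and polymers without free amines may gain nothing. Dot-blot the washes if you suspect shedding, and never score a strain as capsule-free solely because it stains poorly alive.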